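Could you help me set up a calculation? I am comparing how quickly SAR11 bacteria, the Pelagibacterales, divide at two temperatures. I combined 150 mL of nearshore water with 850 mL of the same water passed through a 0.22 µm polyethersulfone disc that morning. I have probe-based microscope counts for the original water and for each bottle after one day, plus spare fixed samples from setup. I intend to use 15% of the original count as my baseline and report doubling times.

Your target is among the cells most likely to cross that disc. Expect about a tenth of all prokaryotes in the filtrate, with small groups such as SAR11 overrepresented.

With 12% passage, your baseline becomes 0.15 + 0.85 × 0.12, or 25% of the original count. Using 15% would add about 0.5 per day to growth, and SAR11's own error is probably larger. Its exact passage is uncertain, so probe your fixed setup samples to measure N₀. Then calculate growth as ln(Nₜ/N₀)/t, and divide ln 2 by that rate for doubling time.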